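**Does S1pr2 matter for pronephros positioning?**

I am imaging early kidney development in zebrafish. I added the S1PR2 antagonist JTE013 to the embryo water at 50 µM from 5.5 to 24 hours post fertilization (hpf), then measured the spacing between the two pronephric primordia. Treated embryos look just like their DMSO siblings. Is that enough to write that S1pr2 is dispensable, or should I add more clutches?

**Best answer:** More clutches cannot tell you whether you blocked the receptor. JTE013's label comes from mammals, and under your conditions you should expect it to leave even a zebrafish S1pr2 overexpression phenotype unrescued.

Other labels mislead too. TY52156, sold for S1PR3, acts selectively on zebrafish S1pr1 at 100 µM. VPC23019, sold for S1PR1 and S1PR3, appears to block S1pr1, S1pr2, S1pr3a and S1pr5a at 50 µM. The evidence is thin and lacks binding measurements, so check for yourself:

1. Find out which S1P receptors your tissue expresses.
2. Inject each zebrafish receptor's mRNA separately at the one-cell stage. Start with 20 pg for s1pr2, 150–300 pg for s1pr1, and 300 pg for s1pr3a or s1pr5a, adjusting until the defects are reproducible.
3. Give each group antagonist or vehicle from 5.5 to 24 hpf.
4. Choose a drug and dose that lower the affected fraction only in the s1pr2 group.

JTE013 might work with other timing or readouts. Whether or not any drug qualifies, confirm your kidney result with an s1pr2 knockout.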